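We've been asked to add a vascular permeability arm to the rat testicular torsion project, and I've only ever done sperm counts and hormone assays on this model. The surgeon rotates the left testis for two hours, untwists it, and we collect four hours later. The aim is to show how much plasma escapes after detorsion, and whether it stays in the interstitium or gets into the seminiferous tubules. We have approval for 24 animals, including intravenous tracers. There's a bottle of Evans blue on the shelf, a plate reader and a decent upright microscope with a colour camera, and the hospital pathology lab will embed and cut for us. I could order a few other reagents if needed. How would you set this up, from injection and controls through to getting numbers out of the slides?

I'd use Evans blue extraction for the amount, and biotinylated albumin stained with DAB for the location. Even if the testis looks dark blue, leaked dye may be invisible in thin paraffin sections under brightfield, so a lack of blue in the tubules cannot rule out entry. Fixed albumin stays put and can be stained.

1. Allocate eight rats to sham and eight to torsion with detorsion. Use four for a pilot and four as tracer-free blanks, two per condition.
2. Inject 2% Evans blue at 1 mL/kg IV three hours after detorsion, with biotinylated albumin at a starting dose of about 20 mg/kg. This samples the final hour. Inject at detorsion instead if you want cumulative leakage.
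3. At four hours, collect plasma, perfuse with heparinised saline until clear, and weigh and photograph both testes. The opposite testis can react too, so it cannot replace shams.
4. Take a consistent portion for extraction and fix the rest in modified Davidson's for 24 hours. Fresh testis spills when cut, so practise in the pilot and section away from the cut face.
5. Extract the weighed portion in formamide, 4 mL/g, at 60°C for 24 hours. Spin and read at 620 nm against standards, using 740 nm to correct for haem. Divide dye per gram by plasma concentration to get microlitres of plasma per gram. Report per testis too, since oedema adds weight.
6. Request 4 µm sections at three levels, with peroxidase quenching, streptavidin-HRP, DAB and light haematoxylin, plus adjacent H&E. Ask them to omit biotin blocking, which would hide your tracer. The blanks reveal endogenous biotin and any unquenched peroxidase activity in trapped red cells.
7. Photograph systematically at fixed settings. Working blind in QuPath, measure extravascular interstitial DAB optical density and score 100 round tubules per rat for brown staining beyond the basal compartment. Analyse one value per rat for each measure.

Expect some interstitial and basal staining in shams. Only adluminal or luminal tracer indicates a breached Sertoli barrier.

Staining endogenous albumin is a cheaper fallback for tubular entry, though it cannot time the leak.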